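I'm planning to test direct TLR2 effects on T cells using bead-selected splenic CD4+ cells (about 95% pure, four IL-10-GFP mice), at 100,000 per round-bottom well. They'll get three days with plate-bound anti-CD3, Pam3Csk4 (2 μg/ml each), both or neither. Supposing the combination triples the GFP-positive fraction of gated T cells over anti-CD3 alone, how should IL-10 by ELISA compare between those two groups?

At 95% purity, each well holds about 5,000 other cells, probably including B cells and myeloid cells that respond well to Pam3Csk4. An ELISA can't tell who made the IL-10, so could they be supplying it?

They could supply some, but your reporter is read in gated T cells, so tripling that fraction means the T cells themselves are turning on IL-10. Anything secreted by the contaminants would push the ELISA the same way, and the Pam3Csk4-only wells will give you a rough measure of it. To cancel the increase, the combination would have to cause substantial T cell loss or much greater IL-10 consumption. TLR2 costimulation generally helps survival and proliferation, so I wouldn't expect that.

The combination should therefore give clearly more IL-10 than anti-CD3 alone. Roughly threefold is a reasonable starting estimate, and it could be more if those wells also contain more cells or brighter GFP. The ratios needn't match, because the ELISA measures what has accumulated over three days, while GFP reflects recent expression in the cells present at harvest. Unstimulated wells should be near the detection limit, and Pam3Csk4 alone should be low. Compare the groups within each mouse, with four as your sample size.

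Where those 5,000 cells do matter is the word "direct". Packed together with T cells in a round-bottom well, they could provide enough IL-6, IL-27 or costimulation to induce T cell IL-10. That route could also require anti-CD3, so quiet Pam3Csk4-only wells wouldn't exclude it. Either route predicts the same ELISA result, and agreement between your two readouts would show that Pam3Csk4 boosts IL-10 production by activated T cells in these cultures. To place the receptor on the T cell itself, repeat the key comparison with cells sorted to above 99%, or compare marked wild-type and TLR2-deficient T cells in the same well.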